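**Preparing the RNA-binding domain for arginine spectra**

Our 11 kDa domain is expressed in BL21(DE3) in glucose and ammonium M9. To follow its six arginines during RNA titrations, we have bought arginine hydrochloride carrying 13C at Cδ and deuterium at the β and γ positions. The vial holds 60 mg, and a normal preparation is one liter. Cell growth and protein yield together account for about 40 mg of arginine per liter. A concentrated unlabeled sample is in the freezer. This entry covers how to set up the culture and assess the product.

1. **Set the concentration at 80 mg/L of free arginine, about 0.45 mM.** This choice matters most. Although arginine inhibits its own synthesis, the calculated 40 mg/L labels poorly. Uptake into protein is sigmoidal in dose, staying low to about that level and rising above 85% at 80–120 mg/L. Choose 100–120 mg/L when stock allows a margin.

2. **Fit the volume to the vial.** The hydrochloride requires 1.2 times the mass, or 96 mg/L, so 60 mg supplies 625 mL. Spreading it over a liter gives only 50 mg/L of free arginine, on the steep slope where signal drops disproportionately. If a later lot comes as trifluoroacetate, free the amino acid by cation exchange, eluting with dilute ammonia.

3. **Add the label near OD600 0.6 and induce 30 minutes afterward.** Harvest after about three hours at 37 °C, since the dose applies to short expression.

4. **Collect 1H–13C HSQC spectra of the product and the freezer sample.** Average the labeled-to-reference height ratios of the natural-abundance methyl peaks. This number, s, corrects for concentration and scan count.

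5. **Take the same ratio, R, for each Cδ–Hδ peak.** Look near 43.5 ppm in carbon and 3.1 ppm in proton, allowing about −0.2 ppm in carbon for the deuterons. Omit reference peaks near the noise, because their ratios are unreliable.

6. **Average 0.011 × R/s across residues.** The constant is the natural abundance of 13C. The resulting labeled fraction is approximate, as deuteration sharpens lines and can raise heights.

7. **Confirm the dose on a small scale before committing the vial.** Experience elsewhere is mixed. For another strain, D2O, denser growth or longer induction, test about 40–160 mg/L, fit a sigmoid and take the lowest plateau dose. Do not count on spermidine or ornithine to save label, as that evidence is preliminary.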